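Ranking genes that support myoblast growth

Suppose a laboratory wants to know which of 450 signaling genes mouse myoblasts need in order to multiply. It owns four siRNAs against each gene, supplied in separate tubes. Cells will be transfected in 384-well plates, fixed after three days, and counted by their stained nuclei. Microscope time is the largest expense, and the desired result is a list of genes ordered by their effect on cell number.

A ranking averaged from four separate wells per gene looks more trustworthy than it is, because each sequence carries off-target effects that repetition cannot remove. Pooling can rank genes as reproducibly with a quarter of the wells. Combine the four siRNAs at 5 nM each, run two independent replicates, and average their plate-normalized scores. Devote leftover wells to new sequences against the leading genes. Findings differ between laboratories and may not extend to myoblasts, so try both formats on a subset, keeping pools unless singles agree clearly better with another vendor's siRNAs.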